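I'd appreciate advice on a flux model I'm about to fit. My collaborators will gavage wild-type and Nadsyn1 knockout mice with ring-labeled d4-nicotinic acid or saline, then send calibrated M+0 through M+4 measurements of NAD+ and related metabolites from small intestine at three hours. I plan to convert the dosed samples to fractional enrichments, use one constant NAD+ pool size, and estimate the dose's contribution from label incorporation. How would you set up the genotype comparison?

In these knockouts, the dose enlarges the intestinal NAD+ pool with unlabeled molecules, bringing it almost to the dosed wild-type level. A fixed-pool model fitted to enrichment would interpret the scarce label as almost no response.

Keep the data as amounts per tissue mass, corrected for natural abundance, and let pool size change. Use each genotype's saline animals as its baseline. Before fitting, calculate dosed-minus-saline differences and confidence intervals for unlabeled, labeled and total NAD+. Require the model to reproduce them, with Δtotal = Δunlabeled + Δlabeled.

Give the unlabeled pool a dose-dependent net gain term. A single time point cannot separate extra synthesis from reduced consumption, so do not present that term as a BST1 rate or any other enzyme's flux. You can describe base exchange as supported if labeled nicotinic acid riboside and unlabeled nicotinamide riboside rise while nicotinamide stays unlabeled. With any other pattern, leave the term's route unassigned.

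Compare the genotypes primarily on Δtotal, and present incorporation of the tracer ring as a separate model output.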